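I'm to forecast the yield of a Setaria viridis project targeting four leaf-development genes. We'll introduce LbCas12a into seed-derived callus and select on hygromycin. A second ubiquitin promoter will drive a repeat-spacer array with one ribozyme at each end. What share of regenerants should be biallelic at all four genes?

I'm being asked to predict a whole device from its parts list. Forecasts like that tend to be optimistic, because they count what each part can do and overlook losses that appear only after assembly.

A strong promoter and a self-processing nuclease tempt me to answer "nearly all". But in rice this layout can make complete knockouts in only a minority of lines. If Setaria behaves similarly, I'd be promising plants we won't get.

Self-processing doesn't necessarily make individual ribozymes dispensable: rice approaches full editing when they are combined with a dedicated Pol II cassette. With no known mechanism and mixed findings among labs, I can only suspect the same here.

I'll withhold a figure and propose a second construct, with the same spacers as tandem hammerhead-crRNA-HDV units under their own ubiquitin promoter. We should sequence at least 30 independent lines of each, and base the forecast on the fraction biallelic everywhere.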